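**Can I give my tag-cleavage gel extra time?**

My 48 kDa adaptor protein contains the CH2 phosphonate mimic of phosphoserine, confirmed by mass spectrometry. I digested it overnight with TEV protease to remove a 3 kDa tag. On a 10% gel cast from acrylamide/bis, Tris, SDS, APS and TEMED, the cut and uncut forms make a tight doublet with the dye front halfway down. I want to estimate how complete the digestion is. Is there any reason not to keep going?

Go ahead with a longer run. This residue needs special timing on Phos-tag gels, where it can hold a protein far above its serine and phosphoserine counterparts and give a diffuse band after prolonged electrophoresis. Your recipe contains no Phos-tag. In plain SDS-PAGE, the mimic should travel essentially with the unmodified protein, so you can read the doublet as the size difference caused by removing the tag.

Load modest amounts of undigested protein, the digest and TEV alone in neighboring lanes, with a prestained ladder. Run until the dye reaches the bottom, or a little further while watching that the markers around 40–50 kDa remain well inside the gel. Stain with Coomassie and take an unsaturated image. The upper member of the doublet should line up with the undigested control.

After background subtraction, estimate completion as cut / (cut + uncut). The small difference in mass hardly matters for a routine check. If much uncut protein remains, add fresh protease and continue the incubation.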